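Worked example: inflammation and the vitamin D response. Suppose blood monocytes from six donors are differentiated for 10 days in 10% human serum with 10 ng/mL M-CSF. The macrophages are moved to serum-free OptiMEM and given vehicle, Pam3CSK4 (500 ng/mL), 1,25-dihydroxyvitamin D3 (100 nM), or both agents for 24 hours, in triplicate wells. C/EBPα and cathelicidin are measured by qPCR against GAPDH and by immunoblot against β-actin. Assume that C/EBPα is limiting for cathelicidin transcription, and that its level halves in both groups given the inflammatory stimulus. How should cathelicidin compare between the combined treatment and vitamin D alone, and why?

I start with vitamin D alone. At 100 nM, the active hormone should saturate its receptor and strongly induce cathelicidin. If C/EBPα is limiting, halving it should restrain that induction, unless something else in the wells compensates.

Could Pam3CSK4 compensate? TLR2/1 signalling also raises the vitamin D receptor and CYP27B1, which activates 25-hydroxyvitamin D. However, moving to OptiMEM removes most of that precursor, and any hormone made from serum carryover would add little to 100 nM. Removing serum also removes vitamin D binding protein, increasing the free fraction, so some loss to plastic or CYP24A1 should still leave ample hormone. Extra receptor might soften the decrease, but reversing it would require overcoming the very C/EBPα limitation I have been asked to assume.

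I also wonder whether Pam3CSK4 induces interferon-β, which can suppress cathelicidin. To confuse the explanation, there would need to be enough to rival a twofold loss of a limiting factor. TLR2/1 signals mainly through MyD88 and is a weak inducer of interferon-β in human macrophages compared with TLR3 or TLR4. Synthetic Pam3CSK4 should also carry little endotoxin. I would therefore expect a minor contribution at most. The M-CSF history and serum withdrawal are shared between groups and give me no reason to change the prediction.

I expect less cathelicidin with the combined treatment than with vitamin D alone, because less C/EBPα is available to cooperate with the activated receptor at the promoter. As a rough estimate, the mRNA would be about half if the dependence is proportional and C/EBPα falls early, while probably remaining well above vehicle. The immunoblot should move in the same direction, though perhaps less sharply, since cellular protein also reflects earlier synthesis, storage and secretion.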